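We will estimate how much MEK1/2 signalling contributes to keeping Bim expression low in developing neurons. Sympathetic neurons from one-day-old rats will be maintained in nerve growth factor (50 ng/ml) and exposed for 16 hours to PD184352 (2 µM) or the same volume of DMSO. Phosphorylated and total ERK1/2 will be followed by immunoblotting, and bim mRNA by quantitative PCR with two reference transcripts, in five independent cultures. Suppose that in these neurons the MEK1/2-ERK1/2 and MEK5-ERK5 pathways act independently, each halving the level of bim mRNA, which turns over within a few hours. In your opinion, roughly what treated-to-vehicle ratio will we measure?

The prediction depends on whether the drug removes one restraint on bim or both. Each pathway halves the message independently, so together they hold it at a quarter of its unrestrained level. Blocking MEK1/2 alone would double it, while blocking MEK5 as well would quadruple it.

MEK5 is related to MEK1/2, so cross-inhibition deserves a thought. However, PD184352 suppresses ERK1/2 phosphorylation in cells at around 1 µM or below, whereas substantial inhibition of the ERK5 pathway generally takes roughly 10 µM or more. At 2 µM, MEK1/2 should be essentially off, as the immunoblot will confirm, and MEK5-ERK5 should continue to exert its own twofold repression in both arms. That contribution cancels in the ratio.

The exposure is also long enough. With a half-life of roughly three to four hours, 16 hours allows four or five half-lives, taking the message about 95% of the way to its new steady state.

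You should measure a treated-to-vehicle ratio of about 2, reflecting the contribution of MEK1/2.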